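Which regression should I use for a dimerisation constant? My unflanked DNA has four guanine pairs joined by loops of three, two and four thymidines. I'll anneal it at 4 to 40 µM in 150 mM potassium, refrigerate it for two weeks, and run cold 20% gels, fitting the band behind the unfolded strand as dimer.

Most people would ask about equilibration, but your two cold weeks allow for that. My concern is that everything in one migration window gets one name. Any other occupant then swells the total for the expected species. In small-RNA sequencing of LCMV infections, fragments probably from viral mRNA ends inflate counts of interfering RNAs simply by sharing their length.

Your extra occupant may be an anticlockwise chair, which limited evidence links to those loops. Counting it would exaggerate association under any regression.

This two-tetrad fold has one strand, yet its loop arrangement makes it trail unfolded DNA, among the multimers. Fit nothing until you have imino NMR spectra. Monomers show several of their eight peaks above 12.0 ppm and lose all at once in D2O, while multimers lie mostly below 11.7 ppm and keep some overnight. Since NMR concentrations favour multimers, dilute DNA and potassium tenfold in separate samples, watching for monomer peaks to gain share. Then test for melting hysteresis, a sign of multimers, within your 4 to 40 µM range.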